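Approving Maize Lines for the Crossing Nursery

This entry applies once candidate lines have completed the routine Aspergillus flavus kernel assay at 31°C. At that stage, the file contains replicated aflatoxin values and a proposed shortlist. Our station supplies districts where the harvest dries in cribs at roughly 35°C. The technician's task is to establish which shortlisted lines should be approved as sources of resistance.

1. Reassay living, intact kernels of every finalist at 31°C and 35°C together. Heat can abolish resistance while leaving the fungus able to contaminate grain heavily.
2. Match all other conditions, using at least three replicates in each of two runs, so that differences reflect temperature.
3. Retain hot runs in which the checks converge, provided they separate at 31°C, because the resistant check may really have failed.
4. Approve lines whose higher toxin mean is lowest, or none if all fail hot. Evidence is too limited to predict which will hold without testing.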